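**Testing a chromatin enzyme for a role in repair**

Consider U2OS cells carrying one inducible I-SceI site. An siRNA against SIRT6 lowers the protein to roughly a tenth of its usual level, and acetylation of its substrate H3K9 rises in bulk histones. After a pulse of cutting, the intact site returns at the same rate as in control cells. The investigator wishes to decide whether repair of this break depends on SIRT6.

A single break can be supplied by a tiny fraction of a cell's protein. Blots and bulk substrates may therefore indicate severe depletion while recruitment is only weakened or postponed. No universal depletion threshold excludes this, so the site must be examined directly.

1. Harvest knockdown and identically transfected non-targeting cells before cutting, at the end of the pulse, and throughout repair, for example 4, 16 and 24 hours later. Late samples reveal delayed arrival.
2. Perform ChIP for SIRT6, H3K9ac, total H3 and IgG. Amplify next to the cut and at a distant locus, and confirm comparable cutting.
3. Subtract IgG from each percent input value. Calculate residual occupancy as knockdown divided by control, wherever the control is clearly above background. Divide H3K9ac by H3.

Normal repair indicates dispensability only when local function is suppressed, with occupancy near background and acetylation elevated throughout. Late SIRT6 accumulation with declining acetylation suggests residual activity. The requirement is then unresolved, and the experiment should be repeated with a knockout, degron or inhibitor, including the local measurements.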